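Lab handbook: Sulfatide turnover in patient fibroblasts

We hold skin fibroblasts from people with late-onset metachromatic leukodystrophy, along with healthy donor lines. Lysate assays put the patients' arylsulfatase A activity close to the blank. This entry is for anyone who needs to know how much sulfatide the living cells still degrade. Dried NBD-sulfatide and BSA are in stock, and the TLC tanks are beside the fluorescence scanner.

1. For each subconfluent 35 mm dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol and mix with 1.5 µL FuGENE HD. Sulfatide is anionic, so this cationic reagent can carry it as it carries DNA. BSA delivers only about a quarter to a third as much, making weak activity easy to miss.
2. Add the mixture to medium without phenol red, which raises background fluorescence.
3. Load for 6 hours at 37 °C, wash away free label, and chase for 18 hours in fresh medium.
4. **Save the chase medium**, because most fluorescent products leave the cells.
5. Recover them on a conditioned C18 column. Wash with 4 mM HCl, elute with chloroform/methanol (1:1), and dry.
6. Redissolve and run TLC in chloroform/methanol/acetic acid (190:9:1). Include NBD-labeled sulfatide, galactosylceramide and fatty acid to identify bands, and scan at 473 nm excitation and 537 nm emission.

The gain over BSA is unmeasured in fibroblasts. Before using scarce lines, compare both carriers for viability and cell-associated NBD-sulfatide per milligram of protein.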